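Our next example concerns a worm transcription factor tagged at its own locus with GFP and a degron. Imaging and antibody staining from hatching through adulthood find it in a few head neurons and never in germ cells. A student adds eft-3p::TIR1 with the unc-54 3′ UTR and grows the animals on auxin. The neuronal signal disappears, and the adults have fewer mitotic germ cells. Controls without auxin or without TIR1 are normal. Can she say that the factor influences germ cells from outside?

She can. Let us recall when we would hesitate. If a protein is present in both soma and germ line, this supposedly somatic driver can deplete it in both, so a germ cell defect might arise from within. That warning rests on one target under prolonged auxin, and labs have had mixed results. With such a protein, you would check for yourself by measuring it in germ cells, then compare germline-only depletion with depletion in single somatic tissues.

Now look at where her factor is found. It is absent from germ cells for the whole treatment period. Even if some TIR1 is made there, it has none of this factor to destroy.

So we read the experiment in the ordinary way. She confirms loss of the neuronal signal, counts mitotic germ cells in animals of matched stage, and compares them with her two controls. The reduction supports non-autonomous action, with the expressing neurons as the likely source. She needs no germline driver to draw that conclusion, and can move on to asking what signal those neurons send.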